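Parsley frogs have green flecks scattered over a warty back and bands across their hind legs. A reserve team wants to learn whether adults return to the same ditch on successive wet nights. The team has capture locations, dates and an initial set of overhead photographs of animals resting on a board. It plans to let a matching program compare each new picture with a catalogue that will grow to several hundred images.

Start with what makes a patch of an image dark or light. Pigment contributes, but so do shadows from warts and muscles and reflections from the skin. Posture then determines where that patch appears, or whether it appears at all. Only pigment is the identifying signal we want, yet the program extracts features from everything.

Drying reduces reflections, and shade softens shadows, but raised skin still produces false dark marks. Covering the animal with water largely suppresses both gloss and relief shadows. This leaves posture, since a resting frog hides its leg bands and a swimming frog keeps rearranging them. It follows that the animal should be both immersed and held.

1. Rinse it in a separate bath so that dirt does not become part of its pattern.
2. Pour enough clean, amphibian-safe water to cover it into a plain dish. Replace the water if specks or bubbles collect.
3. Have a helper take its ankles and submerge it briefly, back upwards, drawing the legs gently rearwards. They should stay untwisted and short of full extension, with their bands exposed.
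4. Shade the dish with an umbrella and photograph the whole animal through calm water, square to its back and without flash.
5. Take the best frame and apply whichever of a few saved exposure curves shows the flecks most clearly.
6. Select the body and legs in a consistent orientation, accepting fingertips in the selection to preserve pattern.

The reasoning should carry over to parsley frogs, but its practical support comes from agile frogs indoors. Query verified recaptures against a realistically large catalogue holding one true match apiece. For k of 1, 10 and 20, divide the number of true matches ranked worse than k by the number queried, and choose a review depth with acceptably few misses. Animals too delicate to hold should be photographed loose in water, with at least ten candidates reviewed.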